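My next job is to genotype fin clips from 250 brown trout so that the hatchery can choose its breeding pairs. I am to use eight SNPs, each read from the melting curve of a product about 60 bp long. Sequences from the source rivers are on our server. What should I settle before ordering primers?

Ordinarily I'd check just the 3' ends, but that leaves a gap. In pummelo, heterozygotes with another heterozygous site under a primer, even its 5' end, can give misshapen curves that are hard to score. I should watch for this in trout.

I'll align the river sequences, keep both primers wholly clear of variants, and screen two dozen varied fish. Odd heterozygotes will stay uncalled while I rerun them against controls for all three genotypes. If a marker repeatedly shows more than one heterozygote shape, I'll replace it.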